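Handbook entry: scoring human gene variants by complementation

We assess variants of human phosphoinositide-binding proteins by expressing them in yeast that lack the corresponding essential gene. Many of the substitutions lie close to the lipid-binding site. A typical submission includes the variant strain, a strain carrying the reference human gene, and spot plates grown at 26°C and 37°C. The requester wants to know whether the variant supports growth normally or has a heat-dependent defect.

1. Spot every variant beside the reference at 26, 30, 35, and 37°C in the first round. Include those that passed the submitted plates, because a lipid-pocket mutant can grow at both extremes and fail at 35°C. Heat raises PI(4,5)P2 in yeast, which may mask weak binding.

2. Measure the incubator temperatures and score after two days. A difference of two degrees can change the verdict.

3. Repeat any recovery at 37°C before judging it. The pattern can be real, but the evidence comes from a few yeast alleles, and its frequency among human variants is unknown.

4. Report each temperature separately, and use the worst for follow-up. If only the submitted plates exist, write "intermediate temperatures untested," since they cannot establish function across the interval.

5. To explore a reversal, overexpress the lipid kinase Mss4 at the failing temperature beside an empty-vector control. Improvement supports compensation by PI(4,5)P2, although it does not prove it.

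6. Rerun the series after changing the construct, because an isolated domain or a different dosage may behave differently.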